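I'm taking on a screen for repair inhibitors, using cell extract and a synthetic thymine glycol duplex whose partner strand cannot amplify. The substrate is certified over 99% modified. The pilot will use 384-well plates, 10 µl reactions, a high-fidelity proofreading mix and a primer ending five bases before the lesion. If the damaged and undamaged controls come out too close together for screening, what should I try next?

Everyone would blame unmodified DNA in the stock, but at under 1% it would still allow a gap of more than six cycles.

The whole window depends on an enzyme failing at something. How reliably it fails is a property of the enzyme and the task I set it, and every success makes a negative look positive. Here the polymerase gets product from strands that still carry thymine glycol. A fully inhibited well would seem to have gone on repairing, and I'd throw away useful compounds.

I'd make two changes, both empirical. The enzyme should be non-proofreading Taq, because proofreaders give only about a cycle of separation with a lesion-overlapping primer, possibly by trimming it. And the primer should run over the lesion, pairing an A with it and ending on the very next nucleotide. Taq alone would give about four cycles with the old primer, whereas this overlap should give five to six. Since sequence may matter, I'll compare ends at −1, 0, +1 and +2, making sure that undamaged DNA still amplifies well.

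If I need more room, I'll add ten touchdown cycles from 64 to 60 °C, followed by thirty at 60 °C, and test known mixtures before using any compounds.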